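Does a mutation that switches something off really silence it? The Y512A variant of the CLC-0 chloride channel supposedly has its slow gate held open, leaving the fast gate to be studied alone. In reality, slow closures continue and get counted as fast ones.

In E. coli, deleting an enzyme that supplies material for a surface receptor should prevent the antibacterial protein colicin N from releasing potassium. Release stays nearly normal, possibly through leftover receptor. Both mutants keep doing what they were chosen not to do.

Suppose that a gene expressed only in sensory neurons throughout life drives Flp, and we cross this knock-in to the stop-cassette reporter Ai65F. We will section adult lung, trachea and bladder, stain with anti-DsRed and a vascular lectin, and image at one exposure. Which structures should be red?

Answering "only nerves" takes another off state on trust, when residual activity can raise a baseline well above zero. The cassette is our counterpart of the two mutations, and unwanted tdTomato that of the closures and potassium loss. It would make the gene seem more widely expressed than it is.

Where this happens must be learned by observation, and the mechanism is unknown. Expect nerves, plus probable Flp-independent labeling of tracheal and bladder vessels, as also occurs in gut. Lung vessels should be dark. Examine all three organs in reporter-only mice, matching copy number, staining and exposure, and exclude shared labeling. Check unlabeled neurons for transcript too, as a cross can label vagal neurons well yet miss most expressing cells in dorsal root ganglia.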